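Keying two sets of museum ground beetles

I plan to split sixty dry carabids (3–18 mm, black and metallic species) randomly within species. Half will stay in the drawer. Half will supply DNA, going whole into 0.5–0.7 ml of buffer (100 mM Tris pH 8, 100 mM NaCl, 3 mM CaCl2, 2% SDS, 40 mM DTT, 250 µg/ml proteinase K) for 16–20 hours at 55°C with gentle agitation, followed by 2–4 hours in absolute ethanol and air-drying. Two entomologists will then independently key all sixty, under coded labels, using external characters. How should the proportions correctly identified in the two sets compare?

A beetle's external characters are built from sclerotised cuticle, in which chitin fibres are embedded in heavily cross-linked protein. SDS, DTT and proteinase K enter through the mouth, spiracles and other openings and release DNA from the dried soft tissues. They do little to hardened cuticle overnight at pH 8 and 55°C, and the protease does not digest chitin. Carabids are robust, so the features used in keys, including pronotal shape, elytral striae, punctures, microsculpture and tarsal form, should persist.

Colour is the feature most worth considering, since some of the species are metallic and keys sometimes use their sheen. For treatment to affect identification, it would have to remove pigment or permanently alter the reflecting structure. Black colour comes from insoluble pigment bound into the cuticle, while metallic colour comes from fine layers within it. Wetting can temporarily shift the hue, but the ethanol rinse and air-drying should restore it. Neither this mild buffer nor a few hours in ethanol should dissolve those layers. The soak may even remove grease and dirt that obscure the surface.

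Handling could occasionally detach a seta or a fragile appendage. However, gentle agitation of a rehydrated specimen should cause little breakage, and the socket of a lost seta normally still shows its position. Such losses would rarely block a route through the key.

The proportions correctly identified should therefore be about the same in the two sets, and both should be high if the entomologists know the group and the key separates these species externally. Randomising within species spreads the difficult taxa across both sets, and coded labels limit observer bias. With thirty beetles per set, each specimen represents about three percentage points, so a difference of one or two identifications would be unremarkable. Expect the extracted beetles to remain usable vouchers, with errors concentrated in the same similar-looking species in both sets.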